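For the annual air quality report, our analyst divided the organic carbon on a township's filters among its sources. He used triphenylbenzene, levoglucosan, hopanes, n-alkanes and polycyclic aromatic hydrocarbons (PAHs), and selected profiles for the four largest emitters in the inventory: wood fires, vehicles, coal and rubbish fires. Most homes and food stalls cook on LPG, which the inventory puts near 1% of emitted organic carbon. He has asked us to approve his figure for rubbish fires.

Approval should wait until the main model includes LPG, with natural gas as a surrogate if needed. A fuel supplying little carbon can supply much of a fitted PAH. When it is missing, rubbish fires can inherit that PAH and a lot of carbon, because the shared markers outweigh triphenylbenzene. Their estimate may grow around one and a half times, with less carbon unassigned and almost identical fit statistics. That factor is thinly supported, so he should measure it by switching only the LPG profile on and off, watching for overpredicted triphenylbenzene.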